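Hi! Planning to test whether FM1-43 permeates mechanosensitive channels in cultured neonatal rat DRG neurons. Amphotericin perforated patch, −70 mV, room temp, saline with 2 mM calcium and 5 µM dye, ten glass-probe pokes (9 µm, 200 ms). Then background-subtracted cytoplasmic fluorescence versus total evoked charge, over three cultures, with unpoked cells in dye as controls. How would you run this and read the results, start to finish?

Let's start with what the dye sees. It partitions into the outer leaflet and washes off again, whereas dye that enters the cytoplasm stays. So we establish perforated access, take a baseline image, add dye, deliver ten well-spaced pokes, wash and image the cell interior. Our unpoked controls get the same patching and dye exposure. Amphotericin pores are too narrow to offer the dye a shortcut.

Could calcium-triggered endocytosis imitate permeation? We have only two seconds of stimulation, at room temperature, with the clamp limiting voltage-gated calcium entry. Retrieving roughly a percent of the surface would give a faint, peripheral, punctate signal. Broad cytoplasmic labelling within minutes would require far more turnover, so endocytosis is unlikely to dominate.

Could a 9 µm poke tear the membrane? Occasionally, but we would see persistent leak and abrupt local staining, and exclude that cell. We should also expect 5 µM dye to partly block the current, so we integrate the charge actually recorded in dye.

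Then we plot the fluorescence gain against total charge. We expect unpoked cells to stay dim, poked cells with little current to gain little, and cells with large, slowly adapting currents to gain most. Diffuse, wash-resistant labelling that rises with charge supports permeation through the mechanosensitive channels. To strengthen that reading, we can repeat with a blocker such as ruthenium red, which should reduce both current and uptake, and in low calcium, where uptake should persist.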